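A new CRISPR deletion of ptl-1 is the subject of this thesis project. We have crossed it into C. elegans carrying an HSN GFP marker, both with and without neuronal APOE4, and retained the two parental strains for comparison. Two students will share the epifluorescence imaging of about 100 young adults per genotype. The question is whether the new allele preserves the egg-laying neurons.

Each population will be split at mid-to-late L4. One portion will remain fertile for scoring internal hatching. The other will receive FUdR for day 3 imaging, because discarding mothers with hatched larvae would remove the worst cases.

Both students will first learn the two normal routes from soma to vulval muscles: straight ventral, or anterior followed by a square ventral turn. On coded images, they will flag additional square turns, atypical diagonals and anterior hooks, including those in intact axons. We will report flagged axons over scored axons, apply a chi-squared test to the counts, and trace lengths for support. Cell body appearance will not define protection, since ptl-1 loss alone alters it.

Classical degeneration sometimes tracks dysfunction at this age, so blebs, beads and missing structures will be logged separately, with absences verified independently of GFP.

Before attributing bends to faulty guidance, we will examine soma placement and L4 and day 1 axons, expecting mostly normal early anatomy. The path criteria derive from a single laboratory, so we will claim protection only if strain rankings agree with internal hatching and the deletion alone resembles control.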